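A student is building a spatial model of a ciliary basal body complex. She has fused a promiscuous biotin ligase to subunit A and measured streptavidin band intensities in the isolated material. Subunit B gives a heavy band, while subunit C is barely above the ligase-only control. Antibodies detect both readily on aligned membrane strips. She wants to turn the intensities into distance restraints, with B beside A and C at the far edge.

Consider how a band forms. A molecule must be present, encounter activated biotin within roughly 10 nm of the enzyme, and react with it. For bait A and target C, this gives

S(A→C) ≈ n(C) × p(A,C) × a(C),

where n is the nearby amount, p is the proximity factor and a is the ability to accept biotin.

Dividing by the corresponding expression for B gives

S(A→C)/S(A→B) ≈ [n(C)/n(B)] × [p(A,C)/p(A,B)] × [a(C)/a(B)].

Even at equal amounts, the unknown acceptance ratio remains and can reverse the order. These intensities therefore cannot supply distances.

Now move the ligase onto C. The signal S(C→A) contains a(A), so it escapes any deficiency in a(C). Self-labeling, S(C→C), still contains a(C) and can stay weak at minimal distance.

The test follows directly. She should tag C, verify its localization and repeat the controlled blot. Strong labeling of A, with weak labeling of tagged and native C, places C near A and suggests a poor substrate. Good self-labeling directs attention to tag position or abundance. Two negative directions leave C unplaced. The relation is only approximate, so her model should record supported neighbors without numerical distances.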